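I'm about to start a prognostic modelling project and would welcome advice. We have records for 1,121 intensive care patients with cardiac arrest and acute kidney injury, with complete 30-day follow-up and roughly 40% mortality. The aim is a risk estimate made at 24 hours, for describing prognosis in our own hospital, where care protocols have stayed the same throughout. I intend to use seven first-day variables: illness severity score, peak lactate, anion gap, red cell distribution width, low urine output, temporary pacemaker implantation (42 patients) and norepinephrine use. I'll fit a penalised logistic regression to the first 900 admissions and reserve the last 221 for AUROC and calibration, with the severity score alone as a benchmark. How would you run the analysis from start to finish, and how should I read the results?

My first thought is who gets a prediction. At 24 hours, that means patients still alive, so I'd exclude any earlier deaths and use only values available by then, including the severity score and pacemaker status.

I also wonder about pacemakers going to selected patients. That would undermine a causal claim, but for prognosis the selection is useful information, provided it stays consistent. With one hospital and unchanged protocols, it should. Only about 34 training and eight test patients will have one, so its coefficient will be imprecise but should barely affect overall performance. I'd keep it.

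Is there enough data? Roughly 360 training deaths comfortably support seven predictors. About 88 test deaths give an AUROC uncertainty of roughly ±0.07, so small gains may remain unresolved.

I'd go ahead as planned. I'd prespecify coding, probably logging lactate, then fit ridge regression, with imputation, scaling and penalty selection inside cross-validation on the first 900. I'd fit the severity-only logistic benchmark on the same patients, freeze both, and evaluate once on the last 221, reporting AUROC, Brier score, calibration intercept, slope and curve, and a paired bootstrap interval for the AUROC difference. An intercept near zero and slope near one would support the risk estimates, while a slope well below one would suggest they are too extreme. A difference interval above zero supports added value, whereas one spanning zero leaves it unproven. I'd read the results as local prognosis, without interpreting coefficients as treatment effects.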